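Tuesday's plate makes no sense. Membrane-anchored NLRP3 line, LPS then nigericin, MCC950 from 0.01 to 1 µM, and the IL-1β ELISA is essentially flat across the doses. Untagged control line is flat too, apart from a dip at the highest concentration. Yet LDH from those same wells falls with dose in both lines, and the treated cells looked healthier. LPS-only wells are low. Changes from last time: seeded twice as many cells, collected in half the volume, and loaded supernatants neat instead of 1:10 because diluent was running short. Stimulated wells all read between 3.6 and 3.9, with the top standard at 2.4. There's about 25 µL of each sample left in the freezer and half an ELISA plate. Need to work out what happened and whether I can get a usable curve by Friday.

My best bet is that I saturated the ELISA. Twice the cells, half the volume and no dilution means roughly 40 times more IL-1β per well, and readings of 3.6 to 3.9 are far above my top standard. The LDH says MCC950 worked, and the control's dip is probably where the signal starts coming off the ceiling. I can't extrapolate from these values, but Friday is realistic.

1. I'll get more diluent, or make the kit's recipe (often 1% BSA in PBS), and use it for standards and samples alike. If the plate needs coating, that happens tonight.
2. I'll thaw the samples once on ice and dilute 15 µL into 285 µL for 1:20 stocks, keeping those at 4°C overnight.
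3. Two strips go to a pilot: vehicle and top dose from both lines at 1:20, 1:40 and 1:160, plus three standards and a blank. My old conditions correspond to about 1:40.
4. The remaining 32 wells take eight standards, including the blank, and 24 samples at whichever dilution puts vehicle near the top of the curve. High doses and LPS-only samples may need less dilution.

If wells run short, I'll cover every dose in singlicate. If IL-1β stays flat while in range, I'll blot for p17 on a repeat, and show the LDH curve on Friday.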